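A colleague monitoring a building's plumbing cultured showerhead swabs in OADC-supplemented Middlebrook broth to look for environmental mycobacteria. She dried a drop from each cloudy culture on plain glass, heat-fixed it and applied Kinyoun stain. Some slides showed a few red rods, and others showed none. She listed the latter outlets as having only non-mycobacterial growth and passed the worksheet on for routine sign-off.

The negative entries should wait for repeat smears. Heat does a poor job of anchoring mycobacteria from broth, even when albumin is present, so her missing rods may have left with the rinse water. Reading more fields would not bring them back. Following the heat with UV-C makes the albumin already in her medium bind the smear to the slide.

She should spread 30–50 µL over a 1 cm circle, dry it thoroughly and fix it for 2 hours at 65°C. Before staining, the exposed face needs either 10 minutes of UV-C at around 3.5 mW/cm² in a crosslinker or a minimum of 4 hours beneath the germicidal lamp in a shut cabinet. Neither treatment guarantees killing.

Performance with her isolates needs confirming, particularly in light growth, because UV can diminish acid-fast staining. She can count 100 fields at 1,000× on coded pairs, one irradiated and one masked with dark paper. An uninoculated broth slide will help her interpret the stronger red background and extra debris.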